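Dear student,

A microbiologist naturally assumes that surplus sugar can only make growth level off. Yet a bifidobacterium fed a milk oligosaccharide can finish at lower density on the customary high concentration, for reasons unknown. A generous setting, tested alone, can thus make a fault of the method look like a trait of the organism.

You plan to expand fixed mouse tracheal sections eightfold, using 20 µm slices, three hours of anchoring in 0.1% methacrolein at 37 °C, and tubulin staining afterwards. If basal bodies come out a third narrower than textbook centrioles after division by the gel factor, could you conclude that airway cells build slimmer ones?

You too have chosen one ample dose, and responses that rise at first may fall later. Read anchoring time for sugar and local expansion for growth: poorly expanded basal bodies would pass for naturally slim ones.

In cultured cells, this treatment works best at 7–10 minutes. Probably through overfixation, centrioles end up about 15% smaller at 20 minutes and a third smaller at three hours. For tissue that is only a suspicion, and penetration may shift the timing. Anchor neighbouring sections for 3, 7, 10 and 20 minutes alongside your three hours, washing promptly. Measure about 20 end-on basal bodies each, against an independent native diameter for that tissue and marker, and choose the time at which local expansion matches the gel's.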